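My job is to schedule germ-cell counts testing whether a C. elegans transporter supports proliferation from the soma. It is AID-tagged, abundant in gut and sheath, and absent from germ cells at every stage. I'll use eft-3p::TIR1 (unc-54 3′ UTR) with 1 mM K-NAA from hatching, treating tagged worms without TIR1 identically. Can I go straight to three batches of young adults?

Auxin itself might affect proliferation, but both groups receive it, so that worry is covered.

I am also trusting one driver to draw a tissue boundary, and tools often act beyond the cells they're named for. This one can remove germline protein, probably by expressing a little TIR1 there, making local action look remote. Findings vary between labs, so a protein shared by both compartments would need germ-cell measurements and tissue-by-tissue comparisons.

But that requires a target in germ cells, and mine is never there. Stray TIR1 would have none to destroy.

I'll book the three batches as planned, match stages and count blind. A reproducible drop after depletion will support action from the soma.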